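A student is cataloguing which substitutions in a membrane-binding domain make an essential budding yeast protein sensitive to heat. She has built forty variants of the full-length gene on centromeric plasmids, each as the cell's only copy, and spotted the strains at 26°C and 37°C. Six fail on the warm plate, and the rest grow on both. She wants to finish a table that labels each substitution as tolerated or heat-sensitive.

Question 1. The usual approach labels anything that grows at 37°C as tolerated. What is its flaw?

It assumes that growth at 37°C guarantees growth at milder temperatures. Heat can also trigger compensation. Without BOI2, some full-length boi1 mutants fail at 35°C but grow at 37°C, possibly because rising PI(4,5)P2 supports a weakened lipid-binding domain. Hotter plates cannot be trusted to expose such variants.

Question 2. What should she do before filling in the table?

She should spot serial dilutions of every variant beside the parent at 26°C, 33°C, 35°C and 37°C, measure the shelf temperatures, and score after two days. A variant that grows at 26°C and fails at any warmer temperature is heat-sensitive, even if it recovers above that. Nobody knows how common recovery is in other genes, so the extra plates are her check.

Question 3. Will her labels hold for integrated copies or the isolated domain?

They may not. Integration may lower expression, and truncation can abolish the recovery. She should repeat the whole profile for each new construct.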